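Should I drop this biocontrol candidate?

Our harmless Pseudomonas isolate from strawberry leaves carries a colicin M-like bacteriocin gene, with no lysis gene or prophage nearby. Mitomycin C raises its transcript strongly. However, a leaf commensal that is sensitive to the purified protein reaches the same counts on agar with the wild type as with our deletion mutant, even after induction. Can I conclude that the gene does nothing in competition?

**Best answer:** Not yet. Induction probably leaves the protein inside the cells, whereas drying can release it. Grow each mixture on filter discs for 16 hours, dry for 4 hours at about 33% humidity, then transfer them unrinsed to fresh medium. Count at 48 hours from spotting, because suppression emerges after regrowth. Calculate log10(sensitive count with mutant / sensitive count with wild type). A positive value indicates bacteriocin-dependent suppression. The evidence comes from syringacin M in one strain pair, so run undried discs alongside to see whether drying matters for your isolate.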